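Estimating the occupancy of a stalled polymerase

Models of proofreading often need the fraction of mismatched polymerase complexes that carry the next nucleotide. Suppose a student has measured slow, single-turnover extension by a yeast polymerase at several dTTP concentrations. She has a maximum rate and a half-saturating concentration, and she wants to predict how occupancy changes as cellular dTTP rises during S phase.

The customary calculation substitutes the kinetic midpoint for Kd in occupancy = [N]/(Kd + [N]), where [N] is free nucleotide. Yet that midpoint can be around four to over ten times too high despite rapid release, making a largely occupied enzyme seem largely empty. Acceleration of chemistry by a second nucleotide is one explanation, although the evidence extends to only one polymerase and mismatch.

Obtain the constant from binding itself. Using a functionally harmless fingers label and excess dideoxy-terminated DNA, titrate from well below the midpoint, correcting for dilution and inner-filter absorption. Determine the initial dissociation constant and the closing and opening rates by stopped-flow, confirm opening with a nucleotide trap, and check that net Kd = Kground/(1 + kclose/kopen).

Cellular primers have a 3′-OH, so repeat the transients with extendable DNA and fit them globally alongside the blocked-primer and quench data. Use the normal primer's net Kd to calculate occupancy. If the fit requires an activated branch, compute its share of product at cellular dTTP, because a route that dominates at millimolar concentrations may contribute little there.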